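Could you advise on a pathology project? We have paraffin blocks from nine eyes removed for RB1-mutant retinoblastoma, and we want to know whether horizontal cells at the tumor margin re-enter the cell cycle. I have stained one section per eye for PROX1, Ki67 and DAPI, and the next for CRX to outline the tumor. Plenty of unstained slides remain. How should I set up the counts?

Restain with CRX, PROX1, Ki67 and DAPI on one slide. Tumor cone precursors can express PROX1 and pass for dividing horizontal cells, and your neighboring outline cannot tell intermingled cells apart. Adding ONECUT1 is unreliable because they can transcribe that too.

Confirm that CRX labels tumor and spares normal horizontal cells. Then count PROX1-positive, CRX-negative nuclei as candidate neurons and report the fraction carrying Ki67. List PROX1/CRX double positives separately. The staining evidence comes from organoids, with support from patient transcripts, so measure the overlap in each eye.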